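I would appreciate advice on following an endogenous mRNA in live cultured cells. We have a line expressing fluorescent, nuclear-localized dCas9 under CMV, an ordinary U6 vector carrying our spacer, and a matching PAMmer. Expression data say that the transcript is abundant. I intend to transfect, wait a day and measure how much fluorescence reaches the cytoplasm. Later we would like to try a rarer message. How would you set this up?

First, rebuild the guide plasmid to carry six complete cassettes, each with a U6 promoter, your spacer, a scaffold and a Pol III terminator. Against CMV-driven dCas9, a single cassette can leave even an abundant message invisible. Protein without guide accumulates in nucleoli, and the surplus leaks out as background. Do not count on an improved scaffold to compensate.

Because repeats are difficult to synthesize, join the units by Gibson assembly through unique linkers. Include a separate CMV-mCherry marker with a polyadenylation signal, grow the plasmid in a recombination-deficient strain, and verify the cassette count. Make one-copy and three-copy versions too.

Then reduce the protein if you can. Your line is usable, but Tet-On dCas9 gives cleaner images. Begin near 1 µg/mL doxycycline, 12 hours before transfection, and adjust until cells without guide have visible nuclei and dark cytoplasm.

Deliver the plasmid with the PAMmer, since guide alone relocates only part of the signal. Image about 24 hours later. In roughly 100 mCherry-positive cells per condition, compute (mean cytoplasmic intensity − background)/(mean nuclear intensity − background). This should climb with cassette number and exceed a copy-matched non-targeting control. If nucleoli stay bright, revisit guide supply before changing the spacer.

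Establish specificity through smFISH colocalization and a PAM-proximal mismatch, which should weaken labeling. Distal mismatches may be tolerated. Check that target RNA and protein levels hold steady.

If the rarer message is too dim, use inducible dCas9 with 24 SunTag epitopes plus scFv-sfGFP, both nuclear-localized. Three target sites, each with two cassettes and its own PAMmer, recruit up to 72 fluorophores.

Let your own copy series settle the design. Six is not a proven optimum, the shortage is inferred from protein localization, and support comes mostly from abundant U2OS transcripts.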